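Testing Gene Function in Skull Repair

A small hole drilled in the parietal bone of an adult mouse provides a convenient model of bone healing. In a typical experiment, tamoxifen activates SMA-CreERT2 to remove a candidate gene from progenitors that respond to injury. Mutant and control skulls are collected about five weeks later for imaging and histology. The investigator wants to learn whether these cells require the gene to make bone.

The customary first measurement is total bone volume by microCT. It can miss a real requirement, because about three fifths of repair bone grows on the dural surface, largely beyond this driver's reach.

Instead, cut sagittal sections through the defect center, retaining at least 0.5 mm of adjoining bone. Using the cement line as the boundary, outline new bone above the outer cortex, beyond the cut edge and beneath the inner cortex. Average each area per mouse. The primary tests compare genotypes wherever injured reporters show recombination, normally the first two sites.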